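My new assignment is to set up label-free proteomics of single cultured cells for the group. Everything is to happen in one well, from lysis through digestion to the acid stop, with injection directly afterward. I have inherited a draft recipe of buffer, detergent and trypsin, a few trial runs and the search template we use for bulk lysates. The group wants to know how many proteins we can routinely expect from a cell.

A number quoted from those runs would probably be too low, with nearly every cysteine peptide missing. The draft leaves disulfides intact, and the bulk template presumably expects an alkyl group we never add.

I need to fix both together. DTT goes into the master mix, costing no extra pipetting, and fixed carbamidomethylation comes out of the search. I can still skip alkylation, since the peptides stay acidic after digestion and thiols reoxidize slowly there.

My first recipe will be 1 µL of freshly made 100 mM TEAB, pH 8.5, with 1 mM DTT, 0.01% dodecyl maltoside and 3 ng/µL trypsin, plus 1.5 ng/µL Lys-C to limit missed cleavages. I'll seal it, allow two hours at 50 °C, then immediately add 3 µL of 0.5% TFA and cool it.

I might gain approaching a tenth more proteins, but other labs' outcomes conflict, so I won't promise that. I'll plate size-matched cells at 0, 0.5, 1 and 2 mM DTT, shuffle the run order and search without match-between-runs or multi-cell references. I'll keep the smallest dose that saturates cysteine recovery without worsening totals or digestion.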